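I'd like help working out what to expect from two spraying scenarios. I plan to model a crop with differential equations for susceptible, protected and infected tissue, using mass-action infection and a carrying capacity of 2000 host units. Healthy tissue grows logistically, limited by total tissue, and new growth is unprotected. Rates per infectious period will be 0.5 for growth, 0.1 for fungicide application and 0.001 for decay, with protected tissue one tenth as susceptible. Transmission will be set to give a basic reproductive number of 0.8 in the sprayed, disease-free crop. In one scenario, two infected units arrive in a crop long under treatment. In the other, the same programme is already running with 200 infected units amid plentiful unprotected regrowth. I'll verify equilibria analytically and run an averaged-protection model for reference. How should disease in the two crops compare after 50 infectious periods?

Let's follow a piece of new tissue. It waits about ten infectious periods for fungicide, then stays protected almost indefinitely. In a full, healthy crop there is little new growth, so 99% of tissue is protected and average susceptibility is about 0.11. A reproductive number of 0.8 therefore corresponds to about 7.3 in a full, unprotected crop.

Two arriving infected units meet that protected canopy and fail to replace themselves. With 200 infected units, however, removal keeps opening space, and new tissue faces infection at about 0.7 per period against spraying at 0.1. It usually gets infected first, so disease maintains its own supply of susceptible tissue.

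Balancing the equations, with both healthy classes contributing to growth, we get roughly 180 infected, 240 susceptible and 350 protected units at a stable endemic state. An unstable equilibrium lies near ten infected units, although the actual boundary between outcomes also depends on how much tissue is unprotected.

Could chance erase this distinction in a real crop of 2000 units? Your equations contain no noise, but even with it, two infections would nearly always die out before opening enough space. An endemic population near 180, with fluctuations of a few tens, is very unlikely to reach zero within 50 periods. An almost wholly unprotected starting crop could overshoot into a deep trough where chance matters, but that is an extreme start, and deterministically we would expect regrowth to fuel a rebound.

After 50 periods, we should see the first crop essentially disease-free and near 2000 units, with infection having decayed at about 0.2 per period. The second should settle, after damped oscillations, near 180 infected units in a depleted crop of roughly 770. The averaged-protection model will predict elimination in both, because it misses the unprotected regrowth that sustains disease.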